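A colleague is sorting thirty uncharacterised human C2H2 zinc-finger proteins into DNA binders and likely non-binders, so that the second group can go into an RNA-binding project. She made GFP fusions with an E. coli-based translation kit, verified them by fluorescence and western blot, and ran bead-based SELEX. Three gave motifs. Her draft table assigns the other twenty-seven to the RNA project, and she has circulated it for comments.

The table cannot yet support that assignment. With bacterial translation, something like nine in ten such proteins can be expected to give no motif, including many true DNA binders. Her quality checks establish only that protein was made, and failed preparations routinely pass both.

She should repeat the selections using wheat germ extract, where success is closer to even odds. That means recloning into an SP6 vector with N-terminal eGFP, including array-only forms of the large proteins, and supplying 5 µL of coupled reaction per selection per cycle. Known binders should go through alongside them. Switching to HEK293 lysate would probably help far less, as it works for only about a sixth, although it is worth trying on whatever still fails.

The gap between systems is not precisely known, and she can gauge it by running matched constructs together. Any protein with an independently confirmed or replicated motif belongs in the DNA-binding column. The remainder should read "no motif detected", because even failure in wheat germ does not prove that a protein cannot bind DNA.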